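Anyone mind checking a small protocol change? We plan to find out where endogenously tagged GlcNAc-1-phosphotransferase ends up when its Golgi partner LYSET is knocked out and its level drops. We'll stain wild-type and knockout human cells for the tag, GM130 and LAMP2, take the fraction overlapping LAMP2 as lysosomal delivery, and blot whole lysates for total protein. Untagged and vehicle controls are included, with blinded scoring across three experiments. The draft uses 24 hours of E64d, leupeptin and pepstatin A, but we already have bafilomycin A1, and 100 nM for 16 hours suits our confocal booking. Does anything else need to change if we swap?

Sixteen hours of 100 nM bafilomycin should suppress lysosomal proteolysis, so it might restore the band on the blot much as the cocktail would. Untagged cells cover staining specificity, and blinding covers scoring bias. But the main measurement is location, and the two treatments protect protein in different ways. E64d, leupeptin and pepstatin inhibit proteases while largely preserving pH gradients. Bafilomycin inhibits the V-ATPase, which acidifies endosomes and the Golgi as well as lysosomes.

That puts the drug at the enzyme's starting point and along its proposed route. Raising Golgi pH can disturb the retention and recycling of resident proteins, so the phosphotransferase could become mislocalized even with LYSET present. Neutralizing endosomes can impair onward transport, so protein headed for lysosomes in the knockout could stall earlier. Low LAMP2 overlap might then conceal real lysosomal targeting, while high overlap might partly reflect displacement caused by the drug.

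Would the existing controls untangle this? Treated wild-type cells could reveal gross displacement, but would not show whether the drug diverts protein already released by LYSET loss. Vehicle-treated knockouts cannot supply that answer either, since the protein of interest is depleted there. GM130 shows where the cis-Golgi is without establishing that its sorting works, and a whole lysate pools every compartment. A convincing rescue on the blot could therefore accompany a misleading image.

The cocktail has imperfections too, including slow uptake and lysosomal swelling. However, the 24-hour incubation allows for uptake, and material accumulating where it would normally be destroyed is close to what this experiment needs. Shortening the bafilomycin treatment would reduce toxicity, but would not confine its action to lysosomes.

I would keep the 24 hours of E64d, leupeptin and pepstatin A, even if that means ordering them. Since these cells are being fixed and stained, treatment need not end at the confocal booking. Fix them when the incubation finishes and hold the coverslips cold and dark until the microscope is free.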